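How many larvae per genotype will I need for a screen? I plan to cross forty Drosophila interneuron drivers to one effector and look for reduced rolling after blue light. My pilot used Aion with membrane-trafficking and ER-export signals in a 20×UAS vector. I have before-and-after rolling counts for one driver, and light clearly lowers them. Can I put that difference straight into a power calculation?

First check that the pilot's "before" was normal. Trafficking-enhanced Aion needs less expression, and 20×UAS can impair rolling without activation, shrinking your effect even though light still works. Compare dark-reared, retinal-fed larvae with parental and no-retinal controls. If they differ, exclude light leaks, switch to 5×UAS, which can suffice for silencing, and calculate sample size from a new pilot. Evidence is limited to one circuit, so check each driver's baseline. Increase expression only where that baseline is normal and inhibition is insufficient.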